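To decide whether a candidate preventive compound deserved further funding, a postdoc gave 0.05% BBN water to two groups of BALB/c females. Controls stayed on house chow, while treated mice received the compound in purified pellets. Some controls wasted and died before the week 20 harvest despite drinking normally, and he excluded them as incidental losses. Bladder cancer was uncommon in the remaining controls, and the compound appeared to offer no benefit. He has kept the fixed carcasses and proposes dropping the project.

Sick controls with largely cancer-free bladders arise because BBN mainly produces tumors higher up in chow-fed BALB/c females. By 17–20 weeks, some 85–90% of evaluable animals are expected to carry urothelial carcinoma in a renal pelvis or ureter, and under a fifth in the bladder. Deaths before harvest are common, and invasive upper tract cancer is their most probable cause. He may therefore have excluded his worst cancer cases and scored the wrong organ in the rest.

He should return to every carcass and section both kidneys through the pelvis and both ureters along their length, since tumors are often one-sided and may be invisible grossly. Invasion in the wasted mice would support this reading, which needs checking because the evidence behind it is sparse. He should then tabulate each site per group, giving a range that treats unreadable animals as all negative and then all positive.

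Even that cannot settle the funding decision. Purified feed can by itself sharply reduce upper tract cancer while bladder cancer still develops, so compound and diet are confounded. He needs a repeat on one base diet, with tumor site confirmed in a pilot and harvest near week 17.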